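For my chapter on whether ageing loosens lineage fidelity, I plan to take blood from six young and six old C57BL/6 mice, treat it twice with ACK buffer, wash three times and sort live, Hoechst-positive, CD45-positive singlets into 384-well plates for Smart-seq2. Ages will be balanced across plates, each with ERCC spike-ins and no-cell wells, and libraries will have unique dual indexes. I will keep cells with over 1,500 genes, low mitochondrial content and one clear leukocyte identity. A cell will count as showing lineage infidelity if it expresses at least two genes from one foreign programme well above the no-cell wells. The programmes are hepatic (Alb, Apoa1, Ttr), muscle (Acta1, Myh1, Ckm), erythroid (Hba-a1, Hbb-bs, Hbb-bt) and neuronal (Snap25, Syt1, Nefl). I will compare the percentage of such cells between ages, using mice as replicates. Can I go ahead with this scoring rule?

Your erythroid genes worry me because of what you are lysing. A microlitre of mouse blood holds about ten million red cells, a few per cent of them reticulocytes, against perhaps five to ten thousand leukocytes. That makes dozens of reticulocytes per leukocyte, each carrying thousands of globin transcripts. ACK releases that RNA around the very cells you want to sequence.

Three washes will remove most of what is free, but RNA and red cell fragments can stay stuck to leukocytes. A leukocyte carrying such a fragment is still a live, Hoechst-positive, CD45-positive singlet with one clear identity. Even one per cent of a reticulocyte's message could mean tens of globin molecules, which Smart-seq2 can readily detect. And since Hba-a1, Hbb-bs and Hbb-bt travel together, requiring two gives you almost no protection.

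The no-cell wells won't measure this. They receive at most a few nanolitres of fluid, with no cell surface to carry material in, so a contaminated leukocyte could sit far above them. Your dual indexes deal with most index hopping, and balanced plates deal with batch effects, but this contamination happens in the tube before either helps.

It could also follow age. Old mice are often mildly anaemic and may have more reticulocytes, so you could get a convincing difference that repeats across all six animals without any change in leukocyte transcription. True infidelity is presumably rare, so globin in even a few per cent of cells could dominate your combined score. The hepatic, muscle and neuronal genes have no comparable source in cleanly drawn blood, and I see no similar reason to distrust them.

So I wouldn't use the rule as written, because I am fairly sure its erythroid calls would mostly reflect carryover. Take that programme out of the score now, and go ahead with the other three. Report globin separately for each mouse as a contamination measure, and explain in the chapter that this preparation cannot settle erythroid infidelity.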